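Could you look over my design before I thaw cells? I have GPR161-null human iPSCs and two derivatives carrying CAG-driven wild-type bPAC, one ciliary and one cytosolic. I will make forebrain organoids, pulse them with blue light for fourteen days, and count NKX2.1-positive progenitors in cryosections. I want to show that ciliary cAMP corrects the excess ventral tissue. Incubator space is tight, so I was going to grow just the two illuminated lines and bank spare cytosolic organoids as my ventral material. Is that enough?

Your counts will arise from two weeks of cAMP production acting on Hedgehog-dependent patterning. Over that period, strongly expressed cytosolic bPAC suppresses ventral fate too, despite the ciliary specificity described in zebrafish and cultured cells. Your two groups could look alike because both treatments worked, and your bank would be short of ventral cells.

1. Add the parental mutant and bank ventral material from it. Expect it to be the most ventral, lit or dark. Dark bPAC(F198Y) lines should be similar or somewhat less ventral, and both lit lines should be the least ventral.

2. Pilot continuous 500 nM forskolin on the parent. If it restores dorsal identity, plan on cytosolic bPAC doing so too.

3. Switch to bPAC(F198Y), because wild-type bPAC leaks enough to rescue partly in darkness. Handle cultures under 660 nm light and compare each dark line with its parent.

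4. Grow all three lines both lit and dark. Start with 470 nm pulses of 100 ms every two minutes, as 500 ms pulses can harm viability. The lit parent reveals effects of light itself.

5. For each construct, subtract the lit ventral fraction from the dark one. Compare those changes through a construct-by-light interaction with a confidence interval. Ciliary rescue alone shows only sufficiency. To look for specificity, lower the light or expression and measure cAMP in both compartments.

6. Stain siblings before banking. Score PAX6 separately from NKX2.1 and NKX2.2, since they need not move in opposite directions. Add FOXA2 and GSX2, because FOXA2 without a rise in GSX2 would suggest hypothalamus-like tissue despite your forebrain protocol.

The evidence comparing compartments is thin, and the idea that sustained cAMP overwhelms compartmentalisation is untested. Measure the size of each effect yourself, without assuming equal potency or complete loss of ventral cells.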